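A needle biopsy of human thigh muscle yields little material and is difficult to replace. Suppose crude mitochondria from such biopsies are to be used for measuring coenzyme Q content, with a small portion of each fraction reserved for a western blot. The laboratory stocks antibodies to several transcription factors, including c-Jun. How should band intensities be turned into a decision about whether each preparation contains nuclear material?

Base the decision on histone H3, identify mitochondria with VDAC1, and omit c-Jun and Jun-D. The rule follows from what contributes to a band.

Within the linear range, a marker's background-corrected signal in the mitochondrial lane is S = k(M + fN). Here k is the detection response, M is the amount belonging to the mitochondria, f is the amount of nuclear material carried over, and N is the marker's abundance in that material. A positive S implies a positive f only when M is zero.

For both Jun proteins, M exceeds zero in some cultured human cells, where they reside in mitochondria. A band then appears even when f is zero. Whether this holds in human muscle is unsettled, so M must remain an unknown, and Jun cannot give us f.

Mitochondrial DNA is not packaged in histones. For H3, the expression therefore reduces to S = kfN, with f now representing chromatin carryover.

Load equal protein from the nuclear, cytosolic and mitochondrial fractions, require a strong nuclear H3 band, and take the VDAC1-positive, H3-negative preparations forward for coenzyme Q measurement.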